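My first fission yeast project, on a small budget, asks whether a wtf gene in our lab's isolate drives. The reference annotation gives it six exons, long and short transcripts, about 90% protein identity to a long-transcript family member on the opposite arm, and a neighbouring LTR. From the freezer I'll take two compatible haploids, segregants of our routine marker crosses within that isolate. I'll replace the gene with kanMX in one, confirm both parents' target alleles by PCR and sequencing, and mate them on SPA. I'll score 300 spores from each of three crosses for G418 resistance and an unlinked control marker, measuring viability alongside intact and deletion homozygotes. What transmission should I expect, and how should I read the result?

Six exons with long and short transcripts fit a gene encoding both antidote and poison. If it drives, spores inheriting kanMX will lack the antidote, so G418 resistance should fall below 50% among survivors. Complete killing would bring resistance near zero and roughly halve viability, but partial drive is quite plausible. With 900 spores, sampling error is about three percentage points either way, so my numbers are adequate.

A general cost of the deletion should show in the deletion homozygote, and the unlinked marker should expose broad scoring or segregation problems. The neighbouring LTR could complicate targeting, but sequencing both target alleles covers that.

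The relative on the opposite arm worries me more. With only a long transcript, it probably makes an antidote, which might rescue my deletion spores. Overall identity of 90% cannot settle this, because specificity can depend on small stretches, especially near the C terminus. I also know only its reference sequence. These genes are prone to gene conversion and repeat changes, and my parents have been through meioses, so belonging to one isolate does not guarantee that they carry that allele. A matching antidote in both parents could hide drive entirely, while one in a single parent could weaken it, with all my controls looking normal. I can't say this is likely, but it is cheap to check.

Before mating, I'll amplify that relative from both parents using unique flanking primers, sequence it, and compare its C terminus with my gene's, choosing other freezer segregants if it has shifted towards a match. Then I'll run the crosses as planned. A reproducible deficit of resistant spores, with a Mendelian control marker and reduced viability only in the heterozygote, will mean drive. Transmission near 50% will mean no detectable drive in this background, leaving open whether the gene is inactive or suppressed.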